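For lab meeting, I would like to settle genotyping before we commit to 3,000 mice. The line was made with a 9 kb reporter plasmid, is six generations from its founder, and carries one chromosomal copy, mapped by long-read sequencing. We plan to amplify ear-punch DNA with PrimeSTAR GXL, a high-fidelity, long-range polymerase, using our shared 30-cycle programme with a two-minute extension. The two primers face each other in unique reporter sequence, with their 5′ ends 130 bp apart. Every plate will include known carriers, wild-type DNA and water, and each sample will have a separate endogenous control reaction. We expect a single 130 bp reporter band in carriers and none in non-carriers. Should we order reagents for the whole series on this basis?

Let's start with what is in the ear punch. It holds genomic DNA, some protein and hair, and in a carrier one reporter copy per diploid genome. Could free plasmid from the original injection be there too, making a non-carrier look positive? That can happen in founders, but ordinary plasmid does not replicate in mice, and six generations will have diluted it away.

Next the primers anneal, and here the enzyme gives me pause. GXL is fast enough that two minutes could plausibly copy 9 kb. On a head-to-tail array, it could run from the forward primer in one copy to the reverse site in the next, giving a product of about 9.1 kb alongside the short one. But that needs a second copy or a circular template, and your long reads show a single integrated copy. A strand that runs past the opposite primer site just continues into the remaining insert or flanking chromosome. Those long strands accumulate only linearly, and copying them back yields the ordinary 130 bp product.

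Could the spare extension time encourage products elsewhere in the genome? It gives mispriming a little more opportunity, but both primers would still need usable sites facing each other. They target unique reporter sequence, and the short, perfectly matched product should compete very well. Your wild-type wells would show any exception on the first plate.

Then there is yield. Ten nanograms of mouse DNA is roughly 1,700 cells' worth, ample for 30 cycles, and a 130 bp target survives even badly sheared preparations. A failed or inhibited extract could mimic a non-carrier, but the endogenous reaction should fail with it. Over 3,000 animals, amplicon carryover is a real risk, and that is what the water and wild-type wells on every plate already monitor. Finally, the band won't distinguish hemizygotes from homozygotes, but you are only asking who carries the reporter.

So I am confident you will see one 130 bp band in carriers and none in non-carriers. Order the reagents and run it as planned.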